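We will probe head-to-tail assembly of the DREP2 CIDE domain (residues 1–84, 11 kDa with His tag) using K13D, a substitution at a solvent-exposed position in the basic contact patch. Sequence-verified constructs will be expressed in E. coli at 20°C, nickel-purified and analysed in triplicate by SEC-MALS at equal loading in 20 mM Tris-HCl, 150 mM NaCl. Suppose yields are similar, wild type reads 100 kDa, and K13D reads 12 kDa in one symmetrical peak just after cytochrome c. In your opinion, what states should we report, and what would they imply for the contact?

SEC-MALS derives molar mass from scattered light and concentration, independently of shape, while elution position separately reflects hydrodynamic size. CIDE domains assemble head to tail by docking a basic patch on one subunit against an acidic patch on the next. Replacing a contact lysine with aspartate should therefore disrupt each successive junction.

A charge reversal could also abolish assembly by unfolding the domain, but the elution position argues against that here. An unfolded 11 kDa chain would be expanded and run roughly like a globular protein two or three times its mass, well ahead of cytochrome c at 12.4 kDa. K13D elutes just after that marker, as a compact domain of its size should. The single symmetrical peak, similar yield and exposed position of the residue all agree, so misfolding is not a persuasive explanation.

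Report wild type as an oligomer of about 100 kDa, corresponding to roughly nine subunits on average, and K13D as a monomer, since 12 kDa agrees with the expected 11 kDa within ordinary measurement error. Head-to-tail chains can vary in length with concentration, so give the loading concentration and buffer, and treat nine as an average under those conditions.

The result would show that K13D abolishes detectable oligomerisation while leaving a compact domain. It supports the conclusion that the basic patch containing Lys13 forms an electrostatic contact needed for head-to-tail assembly of the DREP2 CIDE domain.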